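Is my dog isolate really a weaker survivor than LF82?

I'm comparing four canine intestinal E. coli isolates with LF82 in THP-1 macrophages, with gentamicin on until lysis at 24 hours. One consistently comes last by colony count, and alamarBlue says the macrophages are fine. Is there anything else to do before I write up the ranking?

Yes, find out whether it leaves the cells alive. Gentamicin would kill those bacteria, making the isolate look cleared without necessarily changing alamarBlue.

For the last two hours, put twice-washed wells in medium lacking antibiotics. Plate all the liquid, then the lysed cells, and compare outside/(outside + inside) counts across strains. A high value means you can't claim weaker survival.

Also check each strain for division in that medium, by microscopy or successive colony counts of macrophage-free supernatant, because OD can miss early growth. If it multiplies within two hours, use a shorter window.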